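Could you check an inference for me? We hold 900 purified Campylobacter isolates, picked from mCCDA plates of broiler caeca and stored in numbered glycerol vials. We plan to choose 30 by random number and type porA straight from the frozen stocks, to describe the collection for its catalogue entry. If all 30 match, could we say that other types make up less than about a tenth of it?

You are letting a subset speak for a larger population, which goes wrong when the chance of being chosen depends on the trait being measured. That is a real problem with caecal Campylobacter. Colony picks often miss abundant types on the same plate, possibly through differences in growth habit, so describing a caecum takes deep sequencing of the sample and a plate sweep.

Your population, however, is the 900 vials. A random number knows nothing about porA, and typing from the stocks requires no regrowth. Nothing in your draw favours one type.

Go ahead with the ordinary calculation. For 30 matches, the 95% upper limit is 1 − 0.05^(1/30), or about 9.5%. The catalogue could state that other porA types make up less than a tenth of the stored isolates, at that confidence.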